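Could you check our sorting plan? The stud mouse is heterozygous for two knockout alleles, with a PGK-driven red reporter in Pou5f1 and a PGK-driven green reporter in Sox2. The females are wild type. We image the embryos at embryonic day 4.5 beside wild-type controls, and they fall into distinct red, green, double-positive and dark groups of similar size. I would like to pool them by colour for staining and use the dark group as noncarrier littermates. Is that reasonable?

These four groups arise because each sperm receives the two unlinked alleles independently, and an embryo shows a colour once it has made enough of the corresponding protein. Colour becomes misleading when embryos are scored before a cassette is detectable. A PGK knock-in can remain faint until its host gene is strongly transcribed, around eight cells for Pou5f1 and in the blastocyst for Sox2. Among morulae, Sox2 carriers could therefore sit unnoticed in the red and dark groups.

You image at day 4.5, after both onsets, so go ahead and pool by colour. Each reporter should be visible in half the embryos, giving 0.5 × 0.5 = 0.25 for each class, which agrees with your similar group sizes. The wild-type mothers also contribute no fluorescent protein to the eggs.

Record red embryos as Pou5f1 heterozygotes, green embryos as Sox2 heterozygotes and double positives as carrying both alleles. Use the dark embryos as your noncarrier controls, and process all four pools together with the same staining and imaging settings.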